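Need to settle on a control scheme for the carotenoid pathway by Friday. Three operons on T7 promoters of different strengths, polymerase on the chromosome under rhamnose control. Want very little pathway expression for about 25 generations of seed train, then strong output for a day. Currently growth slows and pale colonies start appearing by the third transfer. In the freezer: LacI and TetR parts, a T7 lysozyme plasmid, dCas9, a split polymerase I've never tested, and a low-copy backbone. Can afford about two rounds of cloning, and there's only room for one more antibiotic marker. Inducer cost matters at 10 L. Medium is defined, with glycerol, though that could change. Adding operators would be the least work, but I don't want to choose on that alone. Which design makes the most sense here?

I'd run the seed train on glucose and add T7 lysozyme, then produce on glycerol with rhamnose. Polymerase leak is probably selecting for nonproducers. Glucose represses the rhamnose promoter, and lysozyme inhibits the remaining polymerase, protecting all three operons without another inducer. Check plasmid compatibility, and let the glucose run out before inducing.

Before Friday, start glucose and glycerol transfers from a fresh, verified clone. Then compare with and without lysozyme over 25 generations, scoring pale colonies and induced titer. If glucose alone suffices, skip lysozyme, which can lower output.

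If instability persists, move the pathway to the low-copy backbone, keeping its current marker. Save round two for lac operators plus LacI, as IPTG is affordable at 10 L. Keep the glucose even then, because fully repressed T7 promoters still leak roughly in proportion to polymerase level and promoter strength. Neither dCas9 nor the untested split polymerase suits two cloning rounds.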